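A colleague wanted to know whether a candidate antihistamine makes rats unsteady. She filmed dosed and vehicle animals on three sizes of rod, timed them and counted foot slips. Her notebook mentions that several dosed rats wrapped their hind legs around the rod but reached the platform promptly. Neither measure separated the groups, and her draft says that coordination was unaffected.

Those wrapped hind legs indicate crawling, which can sometimes match walking for speed and may leave fewer chances to slip. Before interpreting either measure, she should blindly mark every trial as walked (belly clear, paws on top), crawled or failed. She should then divide each rat's walks by all its attempts and compare groups on every rod, alongside times and slips, since only the middle or thinnest may separate them. The evidence comes from mice and varies between labs, so she should check crawling against walking times on the same rod.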